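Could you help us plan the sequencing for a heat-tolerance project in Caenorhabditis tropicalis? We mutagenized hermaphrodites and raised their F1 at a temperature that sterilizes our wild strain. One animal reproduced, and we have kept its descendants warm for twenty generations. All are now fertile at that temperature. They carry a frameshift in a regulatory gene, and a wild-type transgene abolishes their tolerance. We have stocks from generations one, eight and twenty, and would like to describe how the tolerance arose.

What stands out is that you selected an F1, yet your rescued frameshift looks recessive. One copy may have needed help from another heterozygous loss-of-function mutation. Continued heat could then have fixed the frameshift, sufficient in two copies, while a partner in an essential gene was purged. Generation twenty would look convincingly monogenic. There is little evidence on how often this occurs, so I would test it directly.

1. Give priority to sequencing generation one, unbackcrossed, with the parent. Use the later stocks only for comparison.
2. Retain heterozygous calls alongside homozygous ones, including low-fraction coding and splice changes in essential genes.
3. Map, then knock down every candidate in wild type at the screening temperature. Do not discard genes on negative results.
4. Engineer the frameshift afresh and test both zygosities. If heterozygotes reproduce as your founder did, no partner is needed.
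5. If they fail, compare many double heterozygotes with each single at that temperature. Even weak fertility unique to the doubles supports an interaction.
6. Maintain lethal or sterile partners as balanced or genotyped heterozygotes, and verify them after thawing.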